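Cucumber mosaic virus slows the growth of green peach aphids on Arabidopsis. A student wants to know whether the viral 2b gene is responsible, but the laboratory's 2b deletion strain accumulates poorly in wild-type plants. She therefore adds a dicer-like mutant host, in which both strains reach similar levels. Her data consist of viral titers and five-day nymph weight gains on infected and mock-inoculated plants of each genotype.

Matching weight gains would neither clear 2b nor validate the mutant host, because the mutation can turn feeding deterrence into toxicity. For every treatment, record feeding by electrical penetration graph, and measure growth again after moving nymphs to healthy wild-type plants. Relative to same-genotype mocks, less phloem ingestion with recovery indicates deterrence, while undiminished ingestion without recovery indicates toxicity. Other patterns are ambiguous. Then ask which treatment matches intact virus in wild-type plants. If the deletion strain does so at restored titer, 2b is unnecessary as the trigger.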